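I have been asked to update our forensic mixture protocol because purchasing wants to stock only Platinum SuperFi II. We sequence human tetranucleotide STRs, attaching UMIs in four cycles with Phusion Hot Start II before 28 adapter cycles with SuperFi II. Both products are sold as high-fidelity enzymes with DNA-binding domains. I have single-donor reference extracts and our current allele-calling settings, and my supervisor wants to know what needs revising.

A quick sign-off would leave our stutter thresholds too low, and we could report slippage products as a minor contributor. The shared specifications tell me little about slippage. Provisionally, I should expect about twice the n−1 stutter when SuperFi II does the barcoding.

Can I dismiss a change to only four cycles? No, the enzyme there can influence even raw stutter more than the adapter enzyme does. Nor will UMIs erase the difference. An early slip can populate a whole family, so consensus should lower both backgrounds while leaving one about double the other.

I will barcode the same reference extracts with each enzyme, leave the adapter PCR alone, and check the fraction of reads assigned to STRs. Locus by locus, I will express n−1, n+1 and other errors separately as fractions of assigned reads, both raw and after consensus with a three-read minimum. Those measurements will set the new thresholds.

The doubling is not well established across panels and may depend on lot, so each new lot needs checking. If the higher thresholds hide contributors we need to detect, I will ask to keep Phusion.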